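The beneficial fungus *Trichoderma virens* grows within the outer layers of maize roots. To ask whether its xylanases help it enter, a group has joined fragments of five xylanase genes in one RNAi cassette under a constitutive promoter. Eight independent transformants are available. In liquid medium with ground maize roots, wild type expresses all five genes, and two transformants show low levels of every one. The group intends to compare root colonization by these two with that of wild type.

**1. Suppose both lines colonize normally. Would that show that the xylanases are unnecessary?**

No, because nobody has shown that the genes are silenced inside roots. Ground tissue is an unreliable stand-in for a living plant. Targets that are expressed and knocked down in a flask can return to normal in the host, or overshoot it, despite the constitutive promoter. Cross-regulation among relatives is one plausible reason. This behavior is known from only a few pathogens, so a beneficial fungus needs a direct check.

**2. What should happen before any transformant is selected?**

All five targets should be measured in colonized maize. Begin with a wild-type time course in the planned growth system, and select early and established stages that include any late-induced gene. Inoculate seedlings with all eight transformants, wild type and an empty-vector strain, using three or more biological replicates at each stage. Keep flask cultures only to compare expression and reveal poor growth.

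Quantify each target and each untargeted paralog with primers lying outside the cassette's fragments. Use stable references that amplify only fungal cDNA, so that sparse colonization is not mistaken for silencing. Take target Cq minus mean reference Cq as ΔCq, and deduct the wild-type ΔCq from roots of the same harvest to obtain ΔΔCq. When amplification is close to 100% efficient, 2^(−ΔΔCq) gives relative expression.

**3. How do those values lead to a defensible conclusion?**

Rank the transformants on their root values for each gene, since averaging lets four low values mask a high one. Judge any increase alongside that transcript's abundance. All eight may share the same escaping gene, in which case the group needs a new cassette or a claim confined to the genes that stayed down. Finally, remeasure expression in the colonization experiment itself, test total xylanase activity where feasible, and accept a phenotype only if independent transformants show it.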